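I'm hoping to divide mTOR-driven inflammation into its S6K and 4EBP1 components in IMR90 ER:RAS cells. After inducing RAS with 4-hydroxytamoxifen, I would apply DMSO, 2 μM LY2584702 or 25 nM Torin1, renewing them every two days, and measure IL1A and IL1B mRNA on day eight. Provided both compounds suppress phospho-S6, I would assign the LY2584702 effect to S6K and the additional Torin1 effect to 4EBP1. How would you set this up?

Add combined S6K1/2 knockdown, because that subtraction would understate the role of S6K. Under your conditions, LY2584702 suppresses phospho-S6 but produces only a slight fall in IL1A and IL1B, whereas depleting S6K produces a larger one. You would be crediting 4EBP1 with expression that responds to S6K depletion.

Matching the blots won't protect you. Even knockdown of a single S6K reduces cytokine induction while leaving phospho-S6 nearly unchanged. The drug does spare 4EBP1 phosphorylation, and that may be why Torin1 outperforms it, but this remains a hypothesis.

Begin with a pilot containing your three arms plus scrambled siRNA and combined S6K1/2 siRNA. Match the induction and medium changes, and collect phospho-S6 Ser240/244, IL1A and IL1B samples together on day eight. Compare each compound with DMSO and the knockdown with scrambled siRNA.

Check the blot first. If phospho-S6 survives LY2584702 treatment, sort out the dosing. Next, check that Torin1 and the knockdown lower the cytokines. They are your positive controls, and a failure needs troubleshooting before you assess the drug.

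If drug and knockdown both give clear reductions, base the main experiment's size on the drug effect you measured. If the drug removes phospho-S6 but only knockdown clearly reduces the transcripts, treat the inhibitor effect as small, and retain that arm only with enough replicates to detect it. I wouldn't substitute a PROTAC degrader, whose benefit here has yet to be shown.

Torin1 acts on mTOR broadly, so even its margin over knockdown cannot be assigned to 4EBP1 without manipulating 4EBP1 itself. Drop the subtraction, use combined knockdown to test S6K dependence, and report the Torin1 result as the effect of mTOR inhibition.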